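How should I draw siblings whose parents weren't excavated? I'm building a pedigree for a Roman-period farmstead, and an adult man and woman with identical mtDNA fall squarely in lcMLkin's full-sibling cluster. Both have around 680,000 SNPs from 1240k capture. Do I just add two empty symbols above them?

Yes, once you've excluded mother and son. Such pairs can land in that cluster despite your coverage, though how often is unclear. Make two checks routine. Run ancIBD after imputing each person with GLIMPSE: mother and son share virtually all their autosomal length, and siblings about 75% in more segments. Then plot pseudo-haploid mismatch in windows, widening from 1 Mb to suppress noise. With unrelated rate b, mother and son track 0.75b, while siblings also show long blocks at 0.5b and b. Trust matching answers over the cluster, and otherwise mark the link unresolved.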